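A marker is known to be specific only among the alternatives against which it has been tried. Fly geneticists, for example, use the driver moody-GAL4 to alter genes in one kind of support cell at the brain's surface. In young larvae it also acts in many deeper cells, so effects arising there may be credited to the surface. The tool's customary name conceals how much it selects.

**Worked case.**

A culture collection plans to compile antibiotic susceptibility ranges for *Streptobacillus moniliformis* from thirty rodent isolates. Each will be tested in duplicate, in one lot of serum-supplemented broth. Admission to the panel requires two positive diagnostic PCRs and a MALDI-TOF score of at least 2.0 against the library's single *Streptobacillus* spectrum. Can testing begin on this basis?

The admission rule defines the population being described, yet nothing shows that it excludes that population's closest neighbours, which are the likeliest to share its markers. The rule is equivalent to the fly driver, and sister species to the deeper cells. Their susceptibilities would be attributed to *S. moniliformis*, possibly shifting or widening its ranges. There is one practical difference: fly cells can be told apart by position, whereas these bacteria need sequencing, since even biochemistry does not reliably separate them.

With so sparse a library, a strain at about 89% average nucleotide identity (ANI) can meet all three criteria, although distant relatives score poorly. The rule thus secures only the genus. Not every laboratory finds this problem, and the collection should check its own panel first.

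List the isolates as "*Streptobacillus* sp.", concatenate *groEL*, *recA* and *gyrB*, and build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Admit those within the *S. moniliformis* cluster, resolving borderline cases against the 95–96% ANI boundary.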